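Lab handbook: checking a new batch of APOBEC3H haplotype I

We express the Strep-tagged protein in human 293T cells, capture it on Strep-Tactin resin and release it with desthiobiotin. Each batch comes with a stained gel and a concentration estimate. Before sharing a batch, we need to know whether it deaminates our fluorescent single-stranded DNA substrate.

Assaying the eluate is standard, although it can miss activity with GST-tagged haplotype I from insect cells, which needs testing on freshly washed beads. Ours is Strep-tagged protein from human cells, which remains active after desthiobiotin elution, so proceed normally.

1. Incubate eluate with substrate at 37°C to allow deamination.
2. Treat with uracil DNA glycosylase, then alkali, to break the DNA at uracils.
3. Run a denaturing gel to separate product from substrate, including a glycosylase-free reaction to reveal nuclease contamination.
4. Record product/(product + remaining substrate), because this ratio allows for uneven loading.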